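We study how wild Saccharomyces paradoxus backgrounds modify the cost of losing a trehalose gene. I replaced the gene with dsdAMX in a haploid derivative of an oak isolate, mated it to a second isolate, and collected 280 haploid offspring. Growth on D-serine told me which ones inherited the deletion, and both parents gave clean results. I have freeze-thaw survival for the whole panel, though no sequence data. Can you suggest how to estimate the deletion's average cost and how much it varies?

Growth on D-serine reflects uptake and nitrogen source as well as the presence of dsdAMX, and it can give many more wrong genotypes than antibiotic selection does. Your offspring carry new combinations of wild alleles, so two clean parents cannot vouch for them. A misfiled strain would look just like one whose background modifies the deletion.

Start by establishing all 280 genotypes with colony PCR on the stocks used for freezing tests. Put three primers in each reaction: one outside the locus, one within the cassette and one within the intact gene, spaced so that band size identifies the allele. Run the two parents and a template-free control too. Redo empty lanes, and restreak and check ploidy wherever both bands appear.

Next, list disagreements by direction and plate, and settle them from single colonies. Keep both sets of calls, omit unresolved strains, and compare the mean and spread of survival between confirmed carriers and noncarriers.

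There is little evidence on error rates in wild backgrounds. Your comparison will show whether plates alone will serve next time.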